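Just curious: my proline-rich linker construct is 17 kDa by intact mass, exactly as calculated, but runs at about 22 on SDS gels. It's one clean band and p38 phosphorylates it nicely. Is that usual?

Yes, that's very common. Proline-rich and disordered proteins often run slowly on SDS gels because they stay relatively stiff and extended, and can bind less SDS than the marker proteins. An apparent 22 kDa for a 17 kDa construct is well within the usual range.

With the correct intact mass and one clean band, there's nothing to fix. Just note the apparent size in your figure legends, and don't be surprised if phosphorylation by p38 nudges the band a little higher still.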